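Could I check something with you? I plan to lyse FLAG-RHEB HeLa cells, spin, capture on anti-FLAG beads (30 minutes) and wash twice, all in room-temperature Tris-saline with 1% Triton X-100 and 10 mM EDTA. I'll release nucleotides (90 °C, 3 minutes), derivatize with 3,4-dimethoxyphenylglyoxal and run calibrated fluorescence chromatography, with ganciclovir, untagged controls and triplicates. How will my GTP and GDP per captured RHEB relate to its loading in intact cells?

RHEB, like other Ras-family GTPases, holds its nucleotide with the help of a magnesium ion that coordinates the phosphates. With magnesium present and the sample cold, release is slow enough for the bound nucleotide to survive an immunoprecipitation. Remove the magnesium and release speeds up enormously, which is why EDTA is used to unload these proteins in vitro.

So I'm looking at your 10 mM EDTA, with no added magnesium, at room temperature. Counting the spin, capture and washes, that's probably 45 minutes or more, against release that I'd expect to take roughly minutes. In the lysate, RHEB could rebind some diluted cellular nucleotide, but that would no longer reflect what it originally carried. During the washes, whatever comes off is carried away, while the FLAG tag keeps the protein on the beads.

Your GTP and GDP per captured RHEB will therefore come out too low, possibly near the untagged background. I wouldn't trust their ratio either, since the two can exchange and escape at different rates. Ganciclovir can correct for later analytical variation, but not for nucleotide already lost, and the triplicates will all share the loss.

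I'd replace the EDTA with about 5–10 mM MgCl₂ in both lysis and wash buffers, and work quickly at 0–4 °C, which also limits GTP hydrolysis. Then heat to release as planned, and check that GTP plus GDP approaches one mole per mole of RHEB.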